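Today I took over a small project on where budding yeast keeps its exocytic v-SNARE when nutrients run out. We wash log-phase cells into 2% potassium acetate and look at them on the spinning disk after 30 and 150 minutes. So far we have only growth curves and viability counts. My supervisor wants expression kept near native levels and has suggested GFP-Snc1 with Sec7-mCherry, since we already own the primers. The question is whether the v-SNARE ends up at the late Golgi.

The choice of paralog will matter more than any microscope setting. The bright buds I associate with Snc1 come largely from overexpression. At modest levels in acetate, I should expect a haze in almost every cell, which would tempt me to say that no compartment holds the v-SNARE. Snc2 keeps bright puncta under those conditions, for reasons that remain unknown.

So I will order new primers and integrate the SED5 promoter and one GFP at the start of SNC2. I will build the SNC1 equivalent too, because the difference may not hold in every background.

Sec7 also worries me. It only binds the membrane surface, and starvation strips some such proteins from the Golgi. I will use the transmembrane protein Drs2 with three mCherry copies at its C-terminus.

Growing cells come first, and they should show internal Snc2, labeled necks on large buds, and roughly five Drs2 spots. At both starvation times I will count cells with foci in each color before calculating Pearson correlations, using stacks ten seconds apart because the overlap fluctuates.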